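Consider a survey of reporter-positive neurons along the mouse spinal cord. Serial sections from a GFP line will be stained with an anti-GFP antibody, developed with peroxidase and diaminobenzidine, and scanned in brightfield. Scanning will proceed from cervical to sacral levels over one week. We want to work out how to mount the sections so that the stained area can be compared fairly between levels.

The usual approach is to mount in ordinary medium and scan in anatomical order, and its flaw appears whenever the signal decays during the run. To see why, write the recorded signal at position x as

M(x) = S(x) × f(t),

where S is the starting signal and f is the fraction left at scanning time t. Comparing a late position with an early one gives

M(late) / M(early) = [S(late) / S(early)] × [f(late) / f(early)].

The comparison is fair only when the last factor is close to one. For GFP fluorescence in aqueous-cleared or expanded mouse cord, imaged for days in plain media, it falls below one. Including 1% (w/w) EDTP (Quadrol) in those media reduces the loss.

Here, however, GFP serves only as an antigen. The scanner measures light absorbed by a permanent brown deposit, which is stable over a week of scanning. Thus f is effectively one at every level, and the measured ratio equals the starting ratio. We therefore use ordinary mounting medium and scan in the planned order.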